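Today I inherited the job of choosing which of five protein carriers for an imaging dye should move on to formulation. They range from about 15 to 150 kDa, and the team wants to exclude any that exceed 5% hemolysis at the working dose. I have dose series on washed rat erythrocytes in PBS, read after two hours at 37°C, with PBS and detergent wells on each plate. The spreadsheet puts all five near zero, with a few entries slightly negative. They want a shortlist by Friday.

The routine move would be to subtract PBS and pass everything under 5%, but that could promote a carrier that damages cells. Washed erythrocytes can lyse in protein-free buffer, and adding protein can reduce this. I would be subtracting background that the carrier wells never had. Those negative entries might be noise, but they also fit protection.

What I need most is a zero that contains harmless protein. The old plates cannot supply one, so I will run new ones.

1. I will make up bovine serum albumin (BSA) in the carriers' buffer, matching molarity at every dose. Because the sizes vary so widely, I will also match by mass.
2. I will put carriers, BSA, PBS and detergent on each plate, using one cell suspension.
3. I will read supernatant hemoglobin at the start and after two hours. If the BSA wells climb substantially, I will titrate the albumin, get fresher cells or incubate for less time.
4. From the absorbances, I will compute percent hemolysis as 100 × (A_carrier − A_BSA) / (A_detergent − A_BSA), pairing each dose with its own control. I will list PBS separately.
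5. I will check how far PBS lies above BSA. As a share of full lysis, that is roughly what the old calculation would miss, and a few percentage points could change the shortlist. If they agree, the baseline hardly matters.
6. Before rejecting a carrier over a small excess, I will look for a dose response and compare it with a second inert protein. It may merely protect less well than albumin.

If we end up adding BSA to all wells to steady the cells, I will keep a set without it, since albumin can bind and inhibit some lytic agents.

The protective effect rests on practical observation, and I cannot predict its size on our plates. The shortlist waits until I have measured it.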